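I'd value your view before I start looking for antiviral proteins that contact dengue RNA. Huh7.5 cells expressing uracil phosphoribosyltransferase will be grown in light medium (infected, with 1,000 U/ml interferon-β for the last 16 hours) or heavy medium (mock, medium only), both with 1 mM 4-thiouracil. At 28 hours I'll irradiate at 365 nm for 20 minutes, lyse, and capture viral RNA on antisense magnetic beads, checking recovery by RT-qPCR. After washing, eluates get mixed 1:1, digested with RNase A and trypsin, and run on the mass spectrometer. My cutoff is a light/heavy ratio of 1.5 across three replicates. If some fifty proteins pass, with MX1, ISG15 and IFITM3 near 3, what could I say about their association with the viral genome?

Your light cells differ from the heavy ones in containing viral RNA, but also in having had 16 hours of interferon. Huh7.5 cells respond well to added interferon despite their RIG-I defect, and MX1, ISG15 and IFITM3 can rise roughly tenfold or more. Beads retain some protein nonspecifically, broadly in proportion to its abundance, so a threefold rise in the lysate could produce your ratio without any viral RNA contact. Stringent washing lowers background in both channels without necessarily changing that ratio, and RT-qPCR only confirms that you recovered the RNA.

Crosslinking doesn't remove the ambiguity, because you identify ordinary tryptic peptides whether or not their protein was crosslinked. A protein induced twentyfold but recovered at threefold might not be enriched at all.

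You could therefore say only that these proteins are more abundant in eluates from infected, interferon-treated cells. For those three, induced background is the likeliest explanation, although your fifty may include real binders. I'd give the heavy cells the same interferon treatment and measure input ratios, looking for enrichment beyond each protein's change in abundance. Better still, infect and treat both populations, and compare antisense with scrambled probes. Then require dependence on 365 nm irradiation before claiming direct contact.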